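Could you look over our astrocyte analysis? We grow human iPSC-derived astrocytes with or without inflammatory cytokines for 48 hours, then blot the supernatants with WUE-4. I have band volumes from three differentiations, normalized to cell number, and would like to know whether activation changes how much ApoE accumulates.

WUE-4 band intensity depends on sialylation as well as ApoE amount, with sialylated molecules appearing fainter even on denaturing blots. If cytokines alter that modification, normalizing to cell number will leave your comparison biased. The evidence comes from liver cells, so test your astrocytes directly.

Incubate equal portions of every supernatant with neuraminidase or buffer for one hour at 37°C, before adding SDS. Blot them together, checking that the upper bands collapse and more enzyme adds no signal. Calculate the activated-to-resting ratio from the digested lanes, within the linear range.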